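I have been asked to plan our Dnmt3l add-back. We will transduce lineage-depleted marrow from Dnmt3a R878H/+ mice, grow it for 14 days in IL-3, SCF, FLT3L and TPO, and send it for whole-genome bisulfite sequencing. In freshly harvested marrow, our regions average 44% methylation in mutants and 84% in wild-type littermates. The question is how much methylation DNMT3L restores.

Counting everything above 44% as rescue would flatter DNMT3L. These cells keep some DNMT3A activity and partly remethylate with empty vector alone, probably because culture keeps DNMT3A abundant. I would expect a flat control only in Dnmt3a-null cells.

I'll pencil in C = 44 + f(84 − 44), where f is the share of the gap that culture closes. Guessing 0.25 to 0.5 gives 54–64%, so I'll power for at most 20 points. Evidence is thin, so I'll measure C in day-14 empty-vector cells and report (treated − C)/(84 − C).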